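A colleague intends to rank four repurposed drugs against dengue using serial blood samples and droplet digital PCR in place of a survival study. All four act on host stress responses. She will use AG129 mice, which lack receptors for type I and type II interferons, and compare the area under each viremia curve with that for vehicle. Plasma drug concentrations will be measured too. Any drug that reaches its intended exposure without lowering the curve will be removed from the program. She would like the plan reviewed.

The sampling is sensible, but the removal rule needs changing. Precise RNA counts and good plasma exposure cannot show whether a drug is able to work in this strain's cells. Trifluoperazine inhibits dengue in C57BL/6 macrophages, does nothing at the same concentration in AG129 macrophages, and offers AG129 mice no survival benefit. If that loss reflects a need for interferon signaling, other host-directed drugs with the same need would also be missed. A stress-response mechanism offers no exemption, since trifluoperazine's effect in cell lines depends on endoplasmic reticulum stress.

I recommend these steps before dosing any animals.

1. Prepare bone marrow-derived macrophages from AG129 and wild-type mice in parallel.
2. Infect both with the study virus and give each drug or its vehicle. For trifluoperazine and dengue, a multiplicity of infection of 5 with 10 µM drug for 24 hours is workable. Use that as a starting point, adjusting each candidate to a nontoxic concentration that is the same for both strains.
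3. Establish that treated cells are viable and that virus grows in vehicle wells.
4. Measure infectious titer as well as viral RNA. For each readout, subtract the mean log10 value with drug from the mean log10 value with vehicle in the same strain.
5. Should the strains differ, use receptor blockade or background-matched knockouts before naming interferon as the reason, because these mice also differ in genetic background.

Drugs that inhibit the virus in AG129 cells can enter the ranking, and a flat response at adequate exposure should count against them. Drugs active only in wild-type cells have earned neither removal nor promotion. Since ordinary mice clear dengue quickly, repeating the viremia study in them would be a poor next step. She should mark those drugs as unresolved and send them for testing in primary human cells.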